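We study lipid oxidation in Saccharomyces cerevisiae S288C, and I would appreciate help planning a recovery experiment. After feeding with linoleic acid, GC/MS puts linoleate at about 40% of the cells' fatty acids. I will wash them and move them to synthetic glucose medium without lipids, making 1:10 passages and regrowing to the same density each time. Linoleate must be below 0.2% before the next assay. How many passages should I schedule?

Schedule three, on the basis of simple dilution.

The question to ask is whether the cells can make the molecule you want to lose. When native fatty acids are being displaced under cerulenin, incomplete inhibition could replenish them, and clearance can take far longer than calculated. The endpoint then has to come from GC/MS at each passage, backed by an inhibitor control lacking fatty acids. Your organism is S288C, which lacks the desaturase needed to make linoleate. With none in the medium, the cells have only what they inherit.

1. Wash the cells well and use a clean flask, so that free linoleic acid does not carry over.

2. Calculate the remaining share as 40% × 10^(-n), where n is the number of passages. Two passages give 0.4%, which misses your limit, while three give 0.04%.

3. Complete three passages, reaching the same density each time, and begin the assay.

This leaves a fivefold margin, enough to cover modest changes in lipid content per cell. You have no reason to add further passages.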